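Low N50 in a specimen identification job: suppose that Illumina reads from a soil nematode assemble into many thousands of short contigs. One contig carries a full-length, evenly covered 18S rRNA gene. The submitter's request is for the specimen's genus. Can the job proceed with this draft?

Fragmentation matters when you need genome size, copy number or evidence of gene absence. In *Halicephalobus mephisto*, shattered short-read drafts are inflated by around half despite being incomplete. For those questions, a sharp fall in length between 200 bp and 1 kb cutoffs, plus mapped heterozygosity well under GenomeScope's estimate, calls for reassembly.

A genus assignment depends on none of those quantities, and your marker is intact. Extract the 18S sequence, compare it with curated nematode references, and report the genus it supports.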